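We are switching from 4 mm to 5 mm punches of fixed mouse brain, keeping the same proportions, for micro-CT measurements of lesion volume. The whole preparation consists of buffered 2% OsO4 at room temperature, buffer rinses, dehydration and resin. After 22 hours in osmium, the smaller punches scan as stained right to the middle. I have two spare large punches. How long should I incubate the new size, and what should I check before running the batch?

Start with about 34 hours, using ordinary diffusion scaling.

That scaling becomes unreliable for a separate potassium ferrocyanide bath after osmication. Such a bath can draw osmium out from the surface inward and, if greatly prolonged at room temperature, break up the tissue, while a short one can leave gradients. Labs differ on its safe length, though 17–22 hours followed by more osmium can serve 2 mm brain blocks. It calls for a complete validated protocol or a time series judged at edge and core by electron microscopy.

Your punches go from osmium through rinses to dehydration, with no ferrocyanide anywhere. You only need to allow for the greater penetration distance.

1. Calculate the time from t₂ = t₁(x₂/x₁)², where t is incubation time and x is depth to the centre. Your depth rises from 2 to 2.5 mm, giving 22 × (2.5/2)², or a little over 34 hours.
2. Stain one spare for that long. Keep the concentration, buffer, temperature and agitation as before, and preserve the ratio of solution to tissue. Each new punch has nearly twice the volume, so roughly double the solution. Use sealed vials in the fume hood as usual.
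3. Rinse, dehydrate and embed it, allowing enough time for solvent and resin to exchange through the larger piece.
4. Scan it with your normal settings and corrections. Inspect a slice through the middle and plot intensity across it, using a well-stained 4 mm punch as your reference.
5. If an unstained centre remains, give the second spare several more hours and scan again. The formula is approximate, so a modest adjustment would be unsurprising.
6. Once the stain reaches the centre and lesion boundaries are readable, process the whole batch on that schedule and measure volumes as you normally do.

This routine penetration check is all the timing work your preparation requires.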